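A kink where a simulated flask's rounded base meets its conical wall displaces the wall by less than a millimetre. Yet the swirling liquid's crest can come out many millimetres too low, probably because the kink disturbs flow across it. My note from this reading is that a small geometric discrepancy needn't have a small consequence.

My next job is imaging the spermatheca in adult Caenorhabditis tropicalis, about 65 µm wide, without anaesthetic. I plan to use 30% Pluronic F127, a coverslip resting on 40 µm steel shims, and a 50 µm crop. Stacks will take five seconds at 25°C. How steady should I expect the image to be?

I too have a boundary chosen as roughly right, with motion that may depend steeply on it. My shims set the wall, and the worm is what moves against it. Friction is at work here, so the flask only tells me where to look.

For scale, adult C. elegans in this gel shift around 120 µm per five seconds when uncompressed, and still 24 µm at my spacing. At 30 µm, a little under half their diameter, they shift 1–2 µm and recover well from short sessions. I therefore suspect that my target would soon leave the crop.

Findings vary between labs, and my species is different. I'll replace the shims with 30 µm polystyrene beads in the cold gel and track landmarks in several animals before choosing a crop. I'll stop at ten minutes and compare their thrashing with unmounted worms'.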